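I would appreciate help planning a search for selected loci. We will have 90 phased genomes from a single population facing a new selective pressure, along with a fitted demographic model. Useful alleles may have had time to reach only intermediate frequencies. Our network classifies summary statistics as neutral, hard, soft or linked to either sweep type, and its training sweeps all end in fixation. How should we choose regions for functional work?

The natural first move is to shortlist the hard and soft calls. In simulated mosquito populations, however, training like yours leaves about four fifths of centered partial hard sweeps undetected, mostly labeled linked and seldom soft. My own suspicion is that one common haplotype among diverse others reminds the network of a completed sweep's flank.

The picture is not uniform across labs, so check before ordering reagents. Use your demographic model to generate a few hundred centered hard sweeps apiece at final frequencies of 0.3, 0.6 and 0.9. Score them with fixed sweeps and neutral windows as controls.

If many are mislabeled, retrain with nine classes, adding partial hard, partial soft and a linked version of each. Use 2,000 simulations per class, with partial sweeps ending between 0.20 and 0.99. That can bring back most of the missing hard sweeps. Provided held-out detection improves with little change in false positives or original-class accuracy, choose your regions from the new model's completed and partial sweep calls.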